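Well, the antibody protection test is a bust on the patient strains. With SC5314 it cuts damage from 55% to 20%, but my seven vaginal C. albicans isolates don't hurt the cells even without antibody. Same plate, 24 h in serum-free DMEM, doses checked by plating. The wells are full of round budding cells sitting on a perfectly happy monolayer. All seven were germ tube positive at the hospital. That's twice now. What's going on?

Most likely it's the serum-free DMEM, so switch to RPMI 1640. Most vaginal isolates stay as yeast or short germ tubes in DMEM, so there's little invasion or candidalysin delivery, and no damage for the antibody to prevent. SC5314 filaments unusually readily, which hides the problem. The hospital test only shows that they can start a germ tube in serum, a much stronger cue. In order, I'd consider these causes:

1. The medium is too weak a stimulus. Use serum-free, phenol red-free RPMI for both the monolayer and the inoculum, with 5 mM N-acetylglucosamine as a fallback. Avoid adding serum, which clumps the hyphae and contributes background LDH.
2. Crowding or acidity is pushing them back to yeast. Yellow medium is a clue. Try a tenfold lower dose and 25 mM HEPES at pH 7.4, and wash the inoculum well to remove farnesol.
3. Some are C. dubliniensis or C. africana, which are also germ tube positive but less damaging. That's unlikely for all seven, but HWP1 PCR separates them if any remain stubborn.

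To tell these apart, run one cell-free plate with all seven and SC5314 at 10^5 yeast/mL in DMEM, buffered DMEM, RPMI and DMEM with N-acetylglucosamine, plus your current density in DMEM. Look at 3, 6 and 24 hours at 37°C in CO2. Hyphae only in RPMI or with the inducer point to the first cause, while rescue by dilution or buffering points to the second.

Take RPMI, unless another condition is clearly better, onto cells without antibody, starting at one yeast per 100 epithelial cells. Check for hyphae and read at 24 hours, which is usually enough, and at 48 if damage is weak, alongside matched uninfected wells to confirm your cells tolerate the medium. Even in RPMI, expect only about a tenth to a third of SC5314's damage. Then retest protection, with an isotype control, on isolates reproducibly far enough above background to show a reduction. Retitrate SC5314 too, as it may now overwhelm the monolayer. Check that the antibody stains each isolate, because a hyphal target may have been absent altogether.

If they still do no harm, try reconstituted vaginal epithelium or screen more isolates. Some strains cause little damage in culture despite causing symptoms, so record protection as not assessable for these seven under the current conditions.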